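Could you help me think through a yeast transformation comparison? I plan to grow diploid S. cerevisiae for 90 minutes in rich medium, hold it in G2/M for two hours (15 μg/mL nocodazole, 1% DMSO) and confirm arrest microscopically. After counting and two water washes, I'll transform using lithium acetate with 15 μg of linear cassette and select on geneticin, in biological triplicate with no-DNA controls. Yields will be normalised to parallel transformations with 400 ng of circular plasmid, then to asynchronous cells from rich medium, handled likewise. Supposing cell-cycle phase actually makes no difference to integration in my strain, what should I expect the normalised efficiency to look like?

Let's write down what we calculate: cassette colonies divided by plasmid colonies for arrested cells, over the same ratio for asynchronous cells. Anything affecting both DNAs equally within a culture cancels, including general competence, survival and errors from counting large-budded cells. To mislead us, something must affect the two DNAs differently.

We might suspect the DMSO, since it can improve yeast transformation and only the arrested culture receives it. But that enhancement typically uses around 5 to 10% at the heat shock. We have 1% during growth, followed by two washes. Any lingering effect on uptake should also help the plasmid and largely divide out. To produce even a twofold artefact, the solvent would need a strong, lasting effect specific to integration, which is unlikely here.

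Next we have the unequal DNA amounts. Uptake may be nearer saturation at 15 μg than at 400 ng, so a change in competence might not cancel perfectly. However, each dose is the same in both cultures, so its fixed effect drops out in the second division. We would need a large competence difference together with quite different dose responses to get much of a residue, and the raw plasmid yields would warn us of the former.

So, if phase makes no difference to integration, we should expect a normalised efficiency of about 1, with the triplicates scattered around it. Raw yields may well differ between arrested and asynchronous cells, but cassette and plasmid counts should move together.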